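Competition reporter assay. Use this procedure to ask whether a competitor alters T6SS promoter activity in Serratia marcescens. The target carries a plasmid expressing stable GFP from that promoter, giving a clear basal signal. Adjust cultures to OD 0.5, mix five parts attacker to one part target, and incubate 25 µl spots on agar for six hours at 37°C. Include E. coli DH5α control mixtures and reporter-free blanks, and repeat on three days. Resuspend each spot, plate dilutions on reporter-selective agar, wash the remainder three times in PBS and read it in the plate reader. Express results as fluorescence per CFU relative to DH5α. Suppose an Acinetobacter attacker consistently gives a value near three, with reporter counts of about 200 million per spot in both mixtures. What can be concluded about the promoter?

Fluorescence per CFU can mislead when an attacker kills the target, because dead but intact cells retain stable GFP while dropping out of the colony count. To produce a threefold rise this way, there would need to be roughly two fully fluorescent dead cells for every survivor. Here both mixtures yield about 200 million reporter CFU, roughly a hundredfold increase from an estimated two million inoculated. Killing on that scale should have depressed recovery relative to DH5α, and cells killed early would be too few to matter. With equal denominators, the difference lies in total fluorescence.

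Acinetobacter could also contribute autofluorescence, but it would have to supply twice the clear basal GFP signal. The reporter-free blanks would reveal this, and subtracting the matching mixture's blank removes it.

The result therefore supports induction of the Serratia T6SS promoter by Acinetobacter, with about three times the reporter output seen with DH5α. Because the GFP is stable, this reflects expression accumulated over six hours rather than an instantaneous transcription rate. It does not establish increased T6SS firing or identify the inducing signal.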